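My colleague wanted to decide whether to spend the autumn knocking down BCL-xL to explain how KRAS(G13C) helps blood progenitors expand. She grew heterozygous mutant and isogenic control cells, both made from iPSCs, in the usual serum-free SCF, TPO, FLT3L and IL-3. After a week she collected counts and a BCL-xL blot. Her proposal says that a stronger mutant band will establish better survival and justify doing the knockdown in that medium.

First establish which medium gives the mutant an advantage to explain. She should seed equal numbers in SCF plus FLT3L, that pair plus IL-3, and her cocktail, then compare mutant-to-control viable counts, EdU uptake and death, including dying cells. Expect better mutant cycling and survival with the pair alone, but lower yield than controls with IL-3. Her knockdown could therefore chase an advantage absent from her medium. A stronger band describes survivors and cannot establish population survival. Findings elsewhere are mixed, so she should confirm the reversal before committing.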